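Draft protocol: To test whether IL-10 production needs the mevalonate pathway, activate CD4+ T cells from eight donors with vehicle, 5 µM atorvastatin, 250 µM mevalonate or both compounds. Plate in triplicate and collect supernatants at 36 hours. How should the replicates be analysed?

Comments: The analysis depends on what reversal means, since an additive can sometimes lift a block instead of supplying what lies beyond it. That needs a block which the additive can release. Repression by 25-hydroxycholesterol is one: cholesterol can restore SREBP-2 target transcripts, so that rescue requires a gene expression check.

Atorvastatin, though, inhibits HMG-CoA reductase directly, and mevalonate is that enzyme's product. This is an established bypass, and recovery supports a need for the pathway. Use the ordinary paired analysis.

1. Average each triplicate, treating the donor as the unit.
2. Within donors, compare statin with vehicle, and the combination with mevalonate alone.
3. Test whether mevalonate shrinks the statin effect, and report that difference with its confidence interval.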